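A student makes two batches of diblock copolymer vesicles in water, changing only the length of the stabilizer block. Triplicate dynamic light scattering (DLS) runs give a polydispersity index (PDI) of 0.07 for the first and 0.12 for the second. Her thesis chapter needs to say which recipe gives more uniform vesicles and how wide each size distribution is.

**1. Is the first batch narrow?**

That is unknown. PDI comes from slight curvature in an intensity-weighted decay, so even broad or mixed populations can score below 0.1. Its square root is not a dependable width.

**2. Is it at least narrower than the second?**

Not necessarily. A few aggregates or overlooked small particles can reverse this order, and triplicates show only precision.

**3. What would settle it?**

She should check both batches' morphology by transmission electron microscopy, fit small-angle X-ray scattering data with a vesicle model, and compare the radius standard deviation divided by the mean radius.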